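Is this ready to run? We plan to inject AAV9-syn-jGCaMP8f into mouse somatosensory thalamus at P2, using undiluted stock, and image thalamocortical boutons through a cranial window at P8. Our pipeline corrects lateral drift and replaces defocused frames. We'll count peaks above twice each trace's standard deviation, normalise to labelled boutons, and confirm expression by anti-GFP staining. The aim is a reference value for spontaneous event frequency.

Most reviewers would ask about movement, but your pipeline already handles both drift and defocus. I'm more concerned that you want an absolute count from minute objects soon after introducing the label. Faint objects give noisy traces, and a threshold tied to the noise rises accordingly. Real events fall beneath it, leaving a record that looks like a believable quiet one.

Your boutons will have had less than a week to accumulate indicator. If that is insufficient, both the frequency and the active fraction will come out low. Neither of your safeguards would reveal this. Normalising cannot restore events that were never detected, and antibodies can light up an amount of protein too small for live imaging.

In cochlear afferent terminals of pups this age, expect neonatal AAV-jGCaMP8f to report only about a tenth as many transients as transgenic GCaMP6, even at the highest available titre. Low expression is the likely explanation, though the evidence is thin, and thalamic neurons may fare better.

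So make one change before starting. Base the reference value on a transgenic GCaMP6 line that labels these neurons well by P8, even though its sensor is older. Image a few injected pups with the same settings, for at least five minutes per field, and plot each bouton's rate against its baseline brightness and noise. If viral rates are several times lower, or fall off in dim boutons, report them as lower bounds and keep the virus for large contrasts between identically injected groups.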